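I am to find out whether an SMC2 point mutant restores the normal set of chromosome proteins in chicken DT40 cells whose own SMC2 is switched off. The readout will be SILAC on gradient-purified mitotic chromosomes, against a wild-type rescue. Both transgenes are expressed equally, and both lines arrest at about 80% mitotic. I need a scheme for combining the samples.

Unequal expression is the standard objection to a rescue, but these transgenes are matched. More to the point, I'll be judging a whole sample from one retained fraction. Separations sort by physical properties, so material that behaves unexpectedly leaves unnoticed. In infected leaves, most recoverable pathogen protein associated with host uptake compartments sits in a medium-speed pellet that is tempting to discard, probably because those compartments are larger than expected.

What might I discard? If the mutant rescues poorly, its chromosomes effectively lack condensin. Such chromosomes are recovered about half as well, probably because they break, even alongside controls. I could blame the mutation for displacing dozens of proteins that never moved. Whether this mutant suffers that loss is unknown, so I'll record DNA yield per mitotic cell.

Histone correction may not salvage an early mix, so I'll purify each line on its own, with extra mutant cells and three preparations per pool. I'll quantify DNA by PicoGreen before adding SDS, combine equal masses, confirm that the core histones sit near 1:1, and normalize to H4 last.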